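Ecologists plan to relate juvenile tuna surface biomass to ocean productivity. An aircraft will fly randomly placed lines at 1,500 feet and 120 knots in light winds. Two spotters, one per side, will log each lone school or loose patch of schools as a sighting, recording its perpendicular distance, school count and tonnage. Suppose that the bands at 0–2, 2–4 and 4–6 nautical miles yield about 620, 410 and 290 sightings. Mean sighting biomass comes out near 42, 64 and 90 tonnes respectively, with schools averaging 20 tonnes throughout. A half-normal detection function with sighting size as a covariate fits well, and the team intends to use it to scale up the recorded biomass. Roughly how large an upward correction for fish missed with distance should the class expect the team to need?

Sightings fall from 620 to 290 while their mean size rises, which looks like small targets being missed at range. If every band really held 620, we would multiply the count by 1,860/1,320, or about 1.4, and the biomass by somewhat less. But we want tonnes, so we should see whether any tonnes have gone missing.

The inner band holds 620 × 42 = 26,040 tonnes, the middle 410 × 64 = 26,240, and the outer 290 × 90 = 26,100. At 20 tonnes per school, each contains about 26,000/20 = 1,300 schools. The bands are equally wide and the lines random, so we expect equal amounts of tuna in each, and that is what was recorded. Losing small sightings would raise the mean size, but it would also lower the total.

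What could reduce sightings while conserving schools? A sighting is whatever the spotter treats as one patch. Nearby, the gaps between schools are obvious, whereas at a shallow viewing angle they are compressed and neighbors can merge. Going from 42/20 = 2.1 to 90/20 = 4.5 schools per sighting is consistent with the same fish being bundled into fewer records. A half-normal could fit that decline well while mistaking grouping for missed fish.

Could something be hiding a real loss? Spotters might exaggerate distant tonnage, but tonnage per school is constant and the school counts are level too. Fish might dive near the aircraft or pass unseen beneath it, but that would mainly depress the inner band, leaving a decline between the other two, and we see none. Overcounting distant schools could offset misses, though it would have to cancel them almost exactly in both outer bands. Fish too deep to see at any distance are a separate matter that this curve cannot recover.

So we should expect essentially no upward correction for distance, a factor of about 1.0 out to six nautical miles. We can be fairly confident of that, and somewhat less sure of the grouping mechanism, which we have inferred. We should estimate surface biomass from recorded tonnage over the full strip area, since the sighting-based correction would probably add fish already counted.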